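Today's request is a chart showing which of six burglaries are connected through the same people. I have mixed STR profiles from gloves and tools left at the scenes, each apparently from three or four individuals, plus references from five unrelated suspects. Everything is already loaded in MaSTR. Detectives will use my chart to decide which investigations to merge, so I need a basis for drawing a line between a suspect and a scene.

The natural approach is to draw links wherever the "sub-source" Simple LR exceeds 1, but overcounting a mixture by one could then connect every suspect to that scene. That statistic ignores whether someone keeps the same contributor position across loci. I will weight links by the "sub-sub-source" Overall LR, which multiplies across loci for each position and then averages, generally leaving non-contributors below or near 1. I will try each plausible count and mark unstable links. Evidence here is slim, so I will first check non-contributors against overcounted mixtures of known composition.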